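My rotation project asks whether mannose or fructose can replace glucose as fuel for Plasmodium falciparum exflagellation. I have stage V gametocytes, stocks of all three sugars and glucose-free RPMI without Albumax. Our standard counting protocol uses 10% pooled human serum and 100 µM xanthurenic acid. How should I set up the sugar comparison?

Use 0.1% human serum in all washes and activation media, then add each sugar separately. Your standard 10% brings along about 500 µM glucose, so even a useless sugar would appear to work. With no serum, exflagellation fluctuates enough that a useful sugar could appear to fail. At 0.1%, background glucose is around 5 µM, twentyfold below the half-maximal requirement.

Serum pools may differ, so first confirm on three cultures that unsupplemented medium gives no centres and that adding 11.1 mM glucose restores your usual counts.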